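Detergent lets antibodies into Toxoplasma cysts so that we can locate proteins. Leave it in every buffer, though, and it can remove a protein from the rim of older cysts, which you would mistake for migration inward.

A sucrose gradient shows which RNAs travel with ribosomes. But a loosely attached RNA can fall off during lysis and spinning, and appear free beside beautiful ribosome peaks. In both cases, preparing the sample removes something weakly held.

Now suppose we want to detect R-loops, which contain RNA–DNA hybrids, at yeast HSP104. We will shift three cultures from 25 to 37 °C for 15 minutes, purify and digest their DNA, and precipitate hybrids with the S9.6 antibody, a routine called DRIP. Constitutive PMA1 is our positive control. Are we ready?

Again, our target must endure handling before we count it, and the frailest associations go first. Extraction is our detergent, and PMA1 is our reassuring ribosome peak. We could lose the induced hybrids and announce that none form.

DRIP can indeed miss hybrids at an acutely induced gene while its control works, probably because they are unstable. That evidence covers one gene, but it is reason to change the plan. Express FLAG-tagged RNase H1, which binds hybrids, and crosslink it in place with 1% formaldehyde for 10 minutes at culture temperature, before pelleting. Then immunoprecipitate the tag. This is R-ChIP. If hybrids form, HSP104 signal should rise with heat and exceed both an intergenic region and a heated empty-vector control.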